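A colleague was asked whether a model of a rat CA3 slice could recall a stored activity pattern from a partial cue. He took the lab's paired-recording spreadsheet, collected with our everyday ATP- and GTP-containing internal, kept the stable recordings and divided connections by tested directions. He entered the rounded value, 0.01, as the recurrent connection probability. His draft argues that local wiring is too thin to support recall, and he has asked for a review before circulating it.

This draft could blame the circuit for a failure caused by giving each model cell about a fifth of its local inputs. Whole-cell recording can mask CA3 connections despite stable traces, possibly because approaching pipettes spill ATP and GTP. Rerun the model at 0.05 per ordered pair, itself probably low, and check whether the conclusion holds from 0.01 to 0.15. The size of the masking is uncertain, so before defending 0.01, compare detection rates with standard and nucleotide-free internals in separate, matched, interleaved slices.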